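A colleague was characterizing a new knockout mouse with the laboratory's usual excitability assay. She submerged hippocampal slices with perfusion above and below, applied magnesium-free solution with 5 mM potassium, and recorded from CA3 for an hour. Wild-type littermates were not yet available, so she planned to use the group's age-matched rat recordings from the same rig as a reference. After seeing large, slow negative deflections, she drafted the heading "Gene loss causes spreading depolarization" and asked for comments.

That heading would credit the gene with something that species alone can explain. In this solution and chamber, ordinary mouse slices develop spreading depolarization (SD) roughly 80% of the time. Rat slices rarely or never do, even from young animals, although about three quarters show seizure-like events. A knockout with no effect would therefore look dramatic beside the rat files.

She should wait for littermates and interleave the genotypes on one rig, keeping thickness, temperature and flow identical. Mouse recordings from a chamber perfused only from above are no substitute, because that arrangement lowers SD incidence to roughly 20% and could create another false phenotype.

Each slice should then be scored for both events. SD produces a DC shift near −3 mV with an optical wave moving at 3–4 mm/min. Seizure-like events typically shift the potential by less than a millivolt and brighten the subfields almost together. The comparison must allow for slices sharing an animal.

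These expectations rest largely on one laboratory and may vary with strain, so her littermates must supply the real baseline.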